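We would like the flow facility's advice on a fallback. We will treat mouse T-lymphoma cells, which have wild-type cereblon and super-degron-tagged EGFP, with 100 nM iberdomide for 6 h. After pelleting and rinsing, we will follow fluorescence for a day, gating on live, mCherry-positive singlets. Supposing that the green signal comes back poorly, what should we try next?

Dead cells from centrifugation would be a common suspect, but your live gate excludes them. Consider instead that you are relying on removal to undo a near-maximal treatment. How well that works can depend on how much went in, perhaps because even a small retained fraction of a large dose remains active.

Your 100 nM is within the range where tagged EGFP rises at 3 h and sinks again by 6 h. You could lose weeks adjusting washes, or abandon a sound line. A second wash at 2 h appears to improve neither the 6 h nor the 24 h level, and more intensive washing is untested.

Lower the dose first, to 10 nM for 6 h. Wild-type cereblon degrades the reporter nearly as fast there, and you can expect about 70% of baseline 3 h after washout, maintained at 24 h. Include 1, 3 and 30 nM and washed vehicle, and bring us samples at 0, 3, 6 and 24 h. Adopt the lowest dose that gives sufficient depletion without a later dip.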